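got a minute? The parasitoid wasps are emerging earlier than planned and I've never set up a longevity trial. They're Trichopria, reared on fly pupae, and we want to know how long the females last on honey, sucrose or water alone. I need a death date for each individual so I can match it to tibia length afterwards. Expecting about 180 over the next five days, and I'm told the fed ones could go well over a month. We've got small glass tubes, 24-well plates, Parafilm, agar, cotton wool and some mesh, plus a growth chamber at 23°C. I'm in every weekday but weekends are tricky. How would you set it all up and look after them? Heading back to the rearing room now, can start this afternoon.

I'd keep one female per numbered glass tube, tightly plugged with cotton wool. Plates are quicker to scan, but these wasps can slip under the lids.

- This afternoon, clear out adults of unknown age. Then collect at the same time daily, randomising each day's females across diets, aiming for 60 each if all 180 are female. Females have shorter, clubbed antennae. Keep mating status consistent and provide no hosts.
- Put about 1 ml of 1% plain agar in every tube as weekend-proof water, and let the walls dry before loading.
- Offer 50% honey or 50% sucrose as pinhead droplets on Parafilm, since larger drops trap wasps. Controls get bare Parafilm. Replace on Monday, Wednesday and Friday, and change tubes weekly.
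- Keep them at 23°C, 60 to 70% humidity and 16 hours of light, with diets mixed across racks.
- Score daily, tapping to confirm death. Censor escapes and drownings, and store each body in 70% ethanol with its ID for hind tibia measurement.

Get cover for the first two weekends, when emergence and most water-only deaths should fall. After that, lay the tubes on white card under a phone taking hourly photos, and date deaths by last movement. Failing that, record Monday's deaths as falling between Friday and Monday, and analyse them as interval censored.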